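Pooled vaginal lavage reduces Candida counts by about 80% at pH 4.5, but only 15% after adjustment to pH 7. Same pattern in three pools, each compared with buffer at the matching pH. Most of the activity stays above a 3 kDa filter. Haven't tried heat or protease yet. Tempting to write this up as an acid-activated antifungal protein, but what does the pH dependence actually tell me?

It tells you that something in the lavage works better under acidic conditions, but not that acid activates it. The pH could be changing the molecule, for example by protonating histidines and increasing membrane binding, or by weakening the binding of an inhibitor. It could also be changing Candida, whose surface and susceptibility vary with pH. Your buffer controls exclude acidity alone, but none of these.

The main alternative to exclude is lactic or acetic acid, since both enter cells mainly in their undissociated form and lose activity at pH 7. Retention above 3 kDa argues against them acting alone, but an unwashed retentate still contains small molecules at roughly their starting concentration. A macromolecule is my best bet, possibly helped by those acids.

Next, I'd wash the retentate through three tenfold buffer exchanges, restore its original volume, and test it alongside the filtrate, the two recombined, and buffer with matched lactate. Then try proteinase K at about 100 µg/mL for an hour at 37°C, digesting at neutral pH and returning to 4.5 for the assay, with mock and enzyme-only controls. Loss of activity would be good evidence for a protein. Heating at 95°C for ten minutes is less decisive, because many antimicrobial peptides survive it.

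Also take lavage to pH 7 and back, matching the added salt in a control. Recovery indicates a reversible effect, while failure suggests precipitation or inactivation. Check the cells under a microscope too, since clumping by mucins or antibodies can lower colony counts without killing.

If the pools could contain semen, screen them for PSA. Semen carries β-microseminoprotein, which kills Candida but is inhibited by calcium, especially at neutral pH.

For now, I'd write that the lavage has "pH-dependent anti-Candida activity, largely retained by a 3 kDa filter."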